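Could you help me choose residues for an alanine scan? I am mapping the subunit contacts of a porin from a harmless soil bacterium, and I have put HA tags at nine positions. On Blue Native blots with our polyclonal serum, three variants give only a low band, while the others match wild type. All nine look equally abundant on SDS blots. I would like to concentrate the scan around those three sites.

First establish that those sites affect assembly, or you may scan an antibody epitope. An insertion can remove the serum's main binding site on the oligomer while smaller forms still expose others. Matching SDS signals cannot exclude this.

1. Verify delivery by fractionation and protease accessibility, with a protected periplasmic control, and confirm that each variant dissolves in your detergent.
2. Most importantly, blot each native extract twice, using serum and anti-HA. Titrate both on native material. Include untagged wild type, the deletion strain, and a working tagged variant.
3. Test function whatever the blots show, because anti-HA can miss complexes too. Collect at least 100 bilayer insertions over three or more membranes, looking for wild-type conductance steps absent from deletion-strain preparations. Add a complementation assay.

Prioritize sites where both antibodies find only small forms and function shifts to match, remembering that insertions can act from a distance. A specific full-size band means that the site tolerates some assembly. If function survives without that band, leave the site unassigned, since the oligomer could be hidden, rare or fragile, or single subunits could conduct.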